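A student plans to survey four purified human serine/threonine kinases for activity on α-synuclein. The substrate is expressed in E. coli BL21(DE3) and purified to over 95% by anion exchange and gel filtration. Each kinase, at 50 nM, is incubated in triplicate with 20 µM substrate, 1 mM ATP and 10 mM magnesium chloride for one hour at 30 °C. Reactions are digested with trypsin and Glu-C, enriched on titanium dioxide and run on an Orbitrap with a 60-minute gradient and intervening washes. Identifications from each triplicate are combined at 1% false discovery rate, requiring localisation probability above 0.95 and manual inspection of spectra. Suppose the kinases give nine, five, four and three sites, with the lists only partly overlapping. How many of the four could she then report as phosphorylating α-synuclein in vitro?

The tempting count is four, since every kinase yields confidently localised sites. But the instrument detects phosphopeptides present in the digest, regardless of when or how they acquired their phosphate, and every reaction described contains both a kinase and the same substrate preparation.

Could the identifications simply be wrong? The false discovery threshold, localisation cutoff and manual inspection make that an unlikely general explanation. Washes reduce carryover. Autophosphorylated kinase peptides have different sequences and should not be mistaken for α-synuclein.

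Could the substrate supply the signal? Protein from E. coli is usually treated as unphosphorylated, and in bulk that is reasonable. However, the bacterium has some serine/threonine kinase activity, and 95% purity excludes neither trace phosphorylation nor a copurifying enzyme that acts once ATP is added. Assuming a 50 µL reaction, there is 1 nmol of substrate, so just 0.01% occupancy gives 100 fmol of phosphopeptide. That is readily detectable after titanium dioxide enrichment, though results on whether such sites appear without added kinase are mixed across laboratories. A list of sites cannot distinguish such traces from substantial turnover.

Do the differing lists rescue the conclusion? I might expect a common background to give identical sites, but peptides near the detection limit are selected and localised erratically, so one background can yield partly overlapping lists. Combining triplicates hides whether a site appeared once or every time. Even nine against three is not secure evidence without intensities and a baseline. Some or all of these kinases may well be active, and background is only a risk, but I cannot tell which from these data.

I am confident that she can report none of the four yet. She should repeat the assay alongside a triplicate no-kinase control containing the same substrate batch, ATP and magnesium, processed identically, and compare phosphopeptide intensities replicate by replicate. She can then report each kinase preparation that reproducibly raises a site well above that baseline.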